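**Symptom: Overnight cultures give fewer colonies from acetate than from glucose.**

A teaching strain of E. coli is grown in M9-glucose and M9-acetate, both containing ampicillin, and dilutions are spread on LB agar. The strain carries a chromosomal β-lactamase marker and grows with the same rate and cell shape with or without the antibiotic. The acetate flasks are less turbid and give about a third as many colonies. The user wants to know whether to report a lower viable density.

Report the lower density. Rich agar can miss survivors when a β-lactam has damaged their walls, and such samples need counting by dilution in their own liquid medium. This strain is resistant and grows normally in ampicillin, so that injury is absent and ordinary plating is appropriate.

Choose plates with 30 to 300 colonies. Divide each count by the volume plated in mL and by the dilution, such as 10⁻⁶, to obtain CFU per mL. Compare independent cultures and state the harvest time, since the acetate flasks may still have been growing.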